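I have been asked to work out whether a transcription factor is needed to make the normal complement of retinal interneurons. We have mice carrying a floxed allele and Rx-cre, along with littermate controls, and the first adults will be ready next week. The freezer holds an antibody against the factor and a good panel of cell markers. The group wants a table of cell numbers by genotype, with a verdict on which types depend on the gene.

Before I count anything, I need to know where the gene is actually gone. Rx-cre can delete completely in nasal retina while leaving patches intact elsewhere. Routine dorsoventral sections through the optic nerve head would miss the best tissue. For a cell-autonomous effect, the loss I see is roughly the true loss times the fraction recombined, so an essential gene could look merely helpful.

That means planning starts at dissection. I will mark each eye before removing it and record left or right, since I need both to find the nasal side.

The first retinas will become oriented wholemounts stained for the factor, backed by a Cre reporter if we have one. The nasal bias rests on qualitative evidence from one colony, so my own map takes precedence. I will draw regions from deletion alone, without looking at where cells are missing. If deletion proves uniform, any matched plane will do.

Otherwise, assuming the expected pattern, I will cut one eye per mouse nasotemporally and keep sections at or near the nerve head. Fully deleted nasal retina will be my primary comparison, against control fields of the same region and eccentricity. Temporal counts get their own column.

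I will wholemount the other eye, count one central and one peripheral field per quadrant, and multiply mean density by retinal area. About 0.045 mm² per field suits common amacrine types, but sparse dopaminergic cells need a whole-retina count. Totals include mosaic tissue, so I will keep the quadrant values.

Broad markers could hide a selective loss, so I will count individual types and confirm each deficit with an independent marker.

Finally, I will co-stain remaining cells for the factor, provided their type normally expresses it in adults. Positive cells escaped deletion, while negative ones can persist without it. Indirect losses need not follow local deletion, so I will assess those in every quadrant.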